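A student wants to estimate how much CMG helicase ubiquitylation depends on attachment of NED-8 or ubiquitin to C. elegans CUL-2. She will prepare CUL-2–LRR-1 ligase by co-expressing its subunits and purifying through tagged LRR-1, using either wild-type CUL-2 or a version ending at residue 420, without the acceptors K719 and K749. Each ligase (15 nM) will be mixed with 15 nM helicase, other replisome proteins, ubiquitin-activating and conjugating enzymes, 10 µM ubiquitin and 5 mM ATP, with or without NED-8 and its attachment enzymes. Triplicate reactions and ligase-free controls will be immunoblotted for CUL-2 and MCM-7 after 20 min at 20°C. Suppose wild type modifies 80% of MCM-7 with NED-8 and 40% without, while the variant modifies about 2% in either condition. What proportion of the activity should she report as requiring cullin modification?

Ending CUL-2 at residue 420 removes far more than two lysines. It deletes the C-terminal region that binds RBX-1, the RING subunit that recruits and activates ubiquitin-loaded conjugating enzymes. LRR-1 binds through the elongins at the N-terminal end, so the complex can still purify well while lacking its catalytic core.

Could this damage explain the defect by itself? Yes, because a ligase without RBX-1 will be essentially inactive whether or not cullin modification matters. The apparent dependence, (80 − 2)/80 or about 98%, therefore cannot be assigned to the missing acceptors, and she should report no proportion from this variant.

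The wild-type comparison does show that NED-8 doubles the fraction of MCM-7 modified at 20 minutes. The remaining 40% could reflect either unmodified ligase or activation by ubiquitin attached to CUL-2.

To separate these, she should use full-length CUL-2 carrying K719R and K749R, confirm that it retains RBX-1 and is no longer modified, and compare initial rates with wild type, with and without NED-8.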